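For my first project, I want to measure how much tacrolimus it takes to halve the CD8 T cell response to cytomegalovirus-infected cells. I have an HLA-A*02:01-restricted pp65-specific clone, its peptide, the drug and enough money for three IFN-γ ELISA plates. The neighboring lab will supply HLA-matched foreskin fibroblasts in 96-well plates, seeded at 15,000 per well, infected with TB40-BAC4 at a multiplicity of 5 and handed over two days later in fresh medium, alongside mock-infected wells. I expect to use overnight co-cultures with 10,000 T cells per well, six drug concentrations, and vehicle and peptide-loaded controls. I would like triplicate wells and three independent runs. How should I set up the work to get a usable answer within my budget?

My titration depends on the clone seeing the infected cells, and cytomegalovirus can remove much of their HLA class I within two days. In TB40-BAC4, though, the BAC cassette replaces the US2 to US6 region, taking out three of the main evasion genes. Losing three genes need not restore presentation if the fourth can do the job alone. US11 remains and destroys HLA-A2 heavy chains, so even plentiful pp65 might go unseen by day two. What would I learn if my vehicle wells matched mock? The whole curve would be empty, although peptide-loaded cells could still look excellent. Since other labs' outcomes can go either way with different effectors and schedules, a small local test should come first.

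Using removable ELISA strips, I will read undiluted triplicates from drug-free co-cultures with mock, peptide-loaded and two-day infected cells. I will also request freshly infected wells and add T cells immediately, as a possible fallback. Including standards, this uses about 28 of my 288 wells.

The drug work will wait until an infected condition responds well above mock. I will then use that condition for three independent runs, with vehicle and six fivefold tacrolimus steps from 0.01 to 31.25 nM, and report the geometric mean of the halving concentrations.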